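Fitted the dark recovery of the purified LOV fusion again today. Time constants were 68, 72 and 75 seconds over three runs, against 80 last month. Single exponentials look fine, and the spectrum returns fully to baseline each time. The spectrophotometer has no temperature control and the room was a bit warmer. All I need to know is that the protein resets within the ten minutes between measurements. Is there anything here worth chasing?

No, your protein resets comfortably within ten minutes. Even with last month's time constant of 80 seconds, that is 7.5 time constants, leaving about 0.06% in the lit state. With today's values it is about 0.03% or less.

LOV recovery speeds up with temperature, so a slightly warmer room readily explains a change of about 10%. The clean single exponentials and full return to baseline are what you would expect from a healthy sample.

Keep the ten-minute interval and jot down the room temperature with each run. You would only need to recheck if you worked much colder, such as on ice or in a cold room, since the time constant would have to exceed about 130 seconds before even 1% remained.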